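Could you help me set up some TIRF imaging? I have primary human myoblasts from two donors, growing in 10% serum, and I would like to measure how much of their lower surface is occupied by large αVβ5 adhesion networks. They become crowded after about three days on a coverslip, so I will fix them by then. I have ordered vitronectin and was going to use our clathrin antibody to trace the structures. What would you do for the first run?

Include fibrillar collagen I from the start. In serum-grown mouse C2C12 cells it brings out large networks within three days, whereas vitronectin needs about ten. That comparison is only qualitative, and your human cells may differ, so make this run a pilot.

1. Mix cold rat-tail collagen I (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer at 8:1:1. Aim for 26 mM bicarbonate, 20 mM HEPES and pH 7.4.
2. Spin for 3 minutes at 9,000 g and 4 °C, then smear very thinly over chilled glass to keep the cells within TIRF range.
3. Allow 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂. Keep the surface wet. A dilute acidic coating may not work the same way.
4. Seed each donor's cells on this and on 5 µg/mL vitronectin. Score the fraction with networks at 24, 48 and 72 hours.
5. Trace interconnected, paxillin-negative structures containing αVβ5 and stonin1, and divide their area by the cell footprint.

Report clathrin separately. In C2C12 cells it covers only a minority of the network, so tracing it could badly underestimate your areas.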